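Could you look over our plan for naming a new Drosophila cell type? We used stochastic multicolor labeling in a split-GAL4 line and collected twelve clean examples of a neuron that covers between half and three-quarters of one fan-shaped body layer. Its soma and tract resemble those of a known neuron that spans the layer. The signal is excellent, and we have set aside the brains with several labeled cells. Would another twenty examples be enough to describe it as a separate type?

Put that effort into a second driver. A split-GAL4 line can apparently truncate the neurons it labels, and twenty more brains would inherit the same effect. Good signal argues against overlooked branches but cannot establish normal growth.

First, retrieve the crowded brains. For each recognizable known type, divide arbor width by layer width, using the counterstain, and compare with that type in other lines. If several types are short only in yours, the line is implicated. Your candidate's variable coverage already warrants a look at whether its edges follow any anatomical boundary.

Next, label the candidate with a driver sharing neither hemidriver, keeping the reporter and protocol unchanged. Recognize it by its soma, tract and other arbors. If it is partial again, accept that shape. If it spans the layer, use the full extent, and consider that it may be the known neuron.

Until then, report a putative form from twelve cells in one line, with coverage possibly underestimated. Evidence for this artifact is limited and its frequency is unknown, so let your controls decide.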